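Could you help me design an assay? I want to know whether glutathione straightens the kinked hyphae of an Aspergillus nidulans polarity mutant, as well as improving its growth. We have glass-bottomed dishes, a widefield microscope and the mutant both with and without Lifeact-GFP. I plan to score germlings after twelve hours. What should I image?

Consider first whether anything needed for viewing would act on the growing tip. An aid given to every group can reset the process being observed, and no control within the experiment will reveal it. Urethane anaesthesia, for unknown reasons, slows the spontaneous rhythm of degenerating mouse retina while giving deceptively clean recordings.

Your candidate is Lifeact, which binds the actin that directs growth. There is some evidence that it partly corrects a fission yeast mutant's shape. If it straightens your hyphae too, which is only a suspicion, glutathione would have less to fix and you might wrongly dismiss it.

Image untagged germlings with calcofluor first. Before accepting a negative from tagged ones, compare both versions of mutant and wild type, with and without supplement. Straighter untreated mutants with the tag would indicate suppression, in which case keep to untagged cells. Then repeat after deleting a glutathione-degrading enzyme, with untreated double mutants alongside. Preserving the molecule may uncover rescue, whereas needing a higher dose would point to nutrition, and no change would be ambiguous.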